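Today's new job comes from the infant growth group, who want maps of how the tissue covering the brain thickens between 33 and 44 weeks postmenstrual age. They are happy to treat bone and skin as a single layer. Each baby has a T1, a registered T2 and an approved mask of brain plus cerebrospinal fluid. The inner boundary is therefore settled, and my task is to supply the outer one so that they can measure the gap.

A newborn's scalp stands out clearly from air on T1, and often less well on T2. One intensity cutoff should therefore find my boundary. I'll score every candidate T1 cutoff by w0 × w1 × (m0 − m1)², using the voxel fractions (w) and mean intensities (m) below and above it, and keep the highest scorer. Then I'll fill the head axially, coronally and sagittally and subtract the approved mask. Scans with missing or distorted scalp must go first.

Running Betsurf on both images sounds more thorough, but it can almost double the average error relative to T1 alone, perhaps because T2 draws the fit off the edge. Term babies are vulnerable too. My layer is only millimetres thick, so local misses could swamp the growth signal while mean error stays below a voxel. Thresholding should also give milder worst misses than T1-only Betsurf, my comparator.

I can't assume this transfers to every scanner. I'll outline three babies at each of four ages, compute surface distances in both directions, and plot each baby's mean, 95th percentile and maximum against age.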